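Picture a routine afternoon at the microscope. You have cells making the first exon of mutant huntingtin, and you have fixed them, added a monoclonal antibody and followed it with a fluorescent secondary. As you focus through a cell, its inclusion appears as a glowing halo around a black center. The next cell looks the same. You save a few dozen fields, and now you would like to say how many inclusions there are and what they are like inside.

You will be tempted to call that center too dense for antibodies. Yet another clone, even against the same domain, can sometimes light it up. So before explaining or counting, stain with two together: your halo antibody and one against the pure proline repeats, from different hosts, without retrieval. Compare both signals across each inclusion, and count whatever either detects. If one fills the other's halo, antibodies can enter, and edge and center apparently offer different epitopes. If both leave it black, the question stays open, and you should try more clones.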